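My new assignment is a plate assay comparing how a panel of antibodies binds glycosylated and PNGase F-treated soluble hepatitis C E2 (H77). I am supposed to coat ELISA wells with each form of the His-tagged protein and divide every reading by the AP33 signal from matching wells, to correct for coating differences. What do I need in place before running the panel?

Everything hangs on the denominator. AP33 looks neutral because it doesn't depend on glycans, but on reducing Westerns it detects this E2 before PNGase F treatment and fails to afterward. The same loss isn't established for ELISA. If it did occur, I would mistake it for poor coating and inflate every ratio for the digested protein.

So I need a pilot. First I'll confirm by Coomassie that the digest contains shifted E2, running enzyme alone alongside because both sit near 35 kDa. Then I'll coat duplicate dilution series of untreated, mock-digested and digested E2, with enzyme-only wells for background. One set gets AP33 and the other gets anti-His.

If only AP33 drops in the digested wells, the antigen is there and AP33 is unfit as a reference. If both drop, I'll investigate coating and recovery. If both hold, AP33 is usable on these plates.

I'll plan on the tag as my first choice for normalization and hold the panel until the pilot shows that it reads both forms.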